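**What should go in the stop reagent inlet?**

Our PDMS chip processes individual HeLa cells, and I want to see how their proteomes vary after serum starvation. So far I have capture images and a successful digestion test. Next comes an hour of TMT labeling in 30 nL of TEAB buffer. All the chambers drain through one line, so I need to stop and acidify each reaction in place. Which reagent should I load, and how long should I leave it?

**Best answer**

Load 200 mM Tris at pH 8. The customary hydroxylamine, once followed by formic acid, can darken PDMS channels and create bubbles that dislodge your sample. Tris consumes excess TMT and avoids that trouble, even in TEAB.

Deliver 10 nL per chamber for 50 mM, then shake for a whole hour, because chips mix slowly. Finish with 40 nL of 10% formic acid for 5% final.

Support for this comes from just one platform, so try a cell-free chip and make sure it stays clear after the acid.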